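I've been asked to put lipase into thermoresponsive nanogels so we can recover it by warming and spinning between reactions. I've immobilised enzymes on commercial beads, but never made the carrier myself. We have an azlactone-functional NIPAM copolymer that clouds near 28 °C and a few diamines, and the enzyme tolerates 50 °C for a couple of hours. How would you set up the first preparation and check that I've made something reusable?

I'd crosslink warm, then attach lipase through the remaining azlactones.

1. Dissolve polymer at 2 mg/mL in cold 10 mM phosphate, pH 7.5. Avoid Tris and work promptly, because azlactones hydrolyse.
2. Add 0.25 mol diamine per mol azlactone while cold, since it may not enter collapsed particles, then immediately heat rapidly to 40 °C.
3. After 15 minutes, add 1 mg lipase per 10 mg polymer. Stir for two hours, then quench with ethanolamine.
4. Spin at 10,000 g in a rotor prewarmed to 40 °C, adding 0.15 M NaCl if needed. Resuspend cold and repeat twice.

Confirm by DLS that particles survive cooling, and increase the crosslinking time if they dissolve. Failing that, drip freshly mixed polymer and diamine from THF into warm deionised water, which may trap the diamine inside. This is uncertain with azlactones, so repeat the cooling check, and evaporate the THF before adding buffered lipase.

Assay pellet and supernatant over five cycles, aiming for 80% retained activity and an inactive supernatant. If loading is poor, add lipase before the diamine in the aqueous route.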